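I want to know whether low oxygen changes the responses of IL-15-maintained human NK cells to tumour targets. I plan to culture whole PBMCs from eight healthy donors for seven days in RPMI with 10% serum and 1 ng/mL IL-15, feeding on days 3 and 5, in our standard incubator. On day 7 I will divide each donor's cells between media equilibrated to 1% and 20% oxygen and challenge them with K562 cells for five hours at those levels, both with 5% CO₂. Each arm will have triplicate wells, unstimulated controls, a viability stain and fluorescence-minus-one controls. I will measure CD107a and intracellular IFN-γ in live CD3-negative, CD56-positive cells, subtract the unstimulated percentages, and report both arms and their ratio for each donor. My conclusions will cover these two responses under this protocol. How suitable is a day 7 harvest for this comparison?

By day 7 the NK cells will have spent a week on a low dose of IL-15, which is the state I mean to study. They may well divide during that week, and their responsiveness may shift as they do. Could that distort the comparison between oxygen levels?

It could if I grew the two arms at different oxygen levels from the start. One culture might then divide more than the other, and I would be comparing populations with different histories as well as different oxygen during the challenge. But each donor's cells stay together in one incubator until day 7. Both arms inherit the same divisions, cell mixture and feeding, and five hours is too short for proliferation to separate them appreciably. A difference between paired wells therefore reflects oxygen during the encounter with K562.

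The week may affect how large the responses are, and a weak IFN-γ response would make a donor's ratio noisy, but reporting both arms will show that. I will keep the day 7 harvest and run the experiment as planned, describing the result as the acute effect of low oxygen on these two responses in IL-15-maintained cells.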